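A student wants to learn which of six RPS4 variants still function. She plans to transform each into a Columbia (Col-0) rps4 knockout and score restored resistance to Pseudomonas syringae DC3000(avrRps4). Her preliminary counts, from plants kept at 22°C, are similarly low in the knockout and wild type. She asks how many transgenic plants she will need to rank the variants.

**1. Would enough plants make this ranking work?**

No. A variant can only restore resistance that the knockout has lost. At 22°C, backup resistance can protect Col-0 about as well without RPS4 as with it, so dead and working variants would score alike. Part of that backup depends on SNC1, a temperature-sensitive gene specific to Columbia. The backup fails at a lower temperature than RPS4 does. Near 24°C, expect a fully susceptible knockout and a resistant wild type, whereas at 28°C both are susceptible.

**2. What should she do before transforming anything?**

Above all, she should grow and infect both parent lines at 24°C, logging temperature at leaf height. That window comes from one laboratory, and results elsewhere are mixed, so she must confirm it in her chamber.

She should use four-week-old plants under steady conditions of eight-hour days, 70% humidity and 90–140 µmol photons/m²/s. Each line receives avrRps4 and empty-vector bacteria separately at 5×10⁴ CFU/mL, with counts on days 0, 2 and 4. For each line and day, she calculates:

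Protection = mean log10 count with empty vector − mean log10 count with avrRps4.

Wild-type protection minus knockout protection is RPS4's nonredundant contribution, and thus the range available for ranking variants.

**3. How does she know when to proceed?**

She needs a large gap that recurs in independent experiments. Equal, substantial protection suggests continued masking and calls for a slightly warmer test. An unprotected wild type suggests too much heat or a failed assay. Low empty-vector growth in any line indicates elevated basal defense, which could be mistaken for rescue.

If masking persists, she can compare wild type, rps4, snc1 and the double mutant at both temperatures, and consider the paralog RPS4B too. Once the gap is reliable, she can choose sample sizes from its size and scatter, and report the ranking with its temperature and accession.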